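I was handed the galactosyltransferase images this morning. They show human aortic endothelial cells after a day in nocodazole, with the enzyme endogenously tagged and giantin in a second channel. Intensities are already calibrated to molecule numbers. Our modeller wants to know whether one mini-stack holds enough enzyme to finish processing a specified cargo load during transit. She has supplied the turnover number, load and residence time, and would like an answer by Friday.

Maximum capacity is enzyme copies times turnover times residence time, so any error in my copy number passes straight into her answer. I could average the puncta, but is each punctum one mini-stack? In these cells, perhaps half could be stable pairs. That would inflate capacity about 1.5-fold and could make an inadequate enzyme supply look sufficient.

So I need a denominator in stacks. I'll segment on giantin, leave touching pairs together, and measure each long axis L after deconvolution. Each object gets n = max(1, round(L/l)), with l provisionally 0.6 μm until we have electron micrographs. For each cell, I'll divide summed enzyme molecules by summed n, and that goes into the capacity calculation. A median wouldn't rescue me, since it could land in either size class or between them.

Not every lab sees the same pairing, so I should test it here. Objects near 1.2 μm ought to be twice as bright as singles and resolve into two by super-resolution. I'll also shift l and the threshold to see whether the verdict flips, then send her that range with our measured pair fraction.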